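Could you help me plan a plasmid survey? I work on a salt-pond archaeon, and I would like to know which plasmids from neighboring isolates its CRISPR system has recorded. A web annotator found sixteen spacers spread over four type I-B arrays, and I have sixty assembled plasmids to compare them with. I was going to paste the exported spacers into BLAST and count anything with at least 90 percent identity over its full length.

Check the export before you run BLAST. With arrays this small, the annotator may have left a piece of repeat on every spacer. Seven such bases would contribute about five mismatches, enough to put a perfect target below your cutoff.

Group the arrays by repeat family and orient them against a characterized haloarchaeal repeat. Then view the distinct spacers left-justified and right-justified, scoring how often the commonest base occurs at each position. If several consecutive positions at an end hardly vary, move that stretch into the neighboring repeat, stopping where diversity begins. Extend the outermost repeat equally, and verify that internal repeats agree with their relative. A single shared base is no reason to cut, and variable ends beside complete repeats need no editing. The frequency of this error is unknown, so rely on what your own stacks show.

Next, inspect gaps between nearby arrays for missed spacers. Search the plasmids with their own arrays masked, and calculate identity across each entire corrected spacer. If mismatches gather at one end, reexamine that boundary.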